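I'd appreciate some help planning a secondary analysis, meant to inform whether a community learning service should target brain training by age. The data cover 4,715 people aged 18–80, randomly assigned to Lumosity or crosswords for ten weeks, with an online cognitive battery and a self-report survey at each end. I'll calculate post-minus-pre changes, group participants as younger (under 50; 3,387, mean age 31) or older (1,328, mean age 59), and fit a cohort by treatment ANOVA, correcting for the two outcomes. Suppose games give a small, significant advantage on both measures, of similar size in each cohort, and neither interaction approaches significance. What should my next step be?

The step that does most besides its intended job is the split at 50, which also averages away differences within each group. With a mean age of 59, your older cohort probably contains few people over 70. If they made up roughly a tenth of it, an extra benefit confined to them would appear at a tenth of its size. However, a steady age trend large enough to guide a service should show between groups whose means are 28 years apart. Hiding one would take a sharp change at the oldest ages or opposing effects that cancel, and nothing here suggests either.

The measurements have side effects too. Taking the battery provides practice, but that should largely cancel between randomised arms. Knowing that you received brain training can lift survey ratings, and games may rehearse the speeded computer responses that the battery rewards. Those effects could explain part of a small advantage, which limits claims about everyday benefit. To mask an age difference, though, they would have to offset it closely on both measures, which is unlikely.

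Your next step is to write up the result and advise that these data give no reason to target by age. Report each cohort's advantage and the interaction confidence intervals, so the service can see how large a difference remains possible, and note how many participants were over 70. A plot against continuous age is a reasonable supplement, but the recommendation needn't wait for it. Whether to offer the games at all depends on whether their small advantage over crosswords justifies the cost.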